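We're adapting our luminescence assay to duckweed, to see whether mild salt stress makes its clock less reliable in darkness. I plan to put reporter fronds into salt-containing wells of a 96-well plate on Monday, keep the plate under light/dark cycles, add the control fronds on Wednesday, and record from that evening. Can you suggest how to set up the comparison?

Pretreating in the assay plate is convenient, but it gives only your salt group two extra cycles there. In Arabidopsis seedlings on sucrose agar with DMSO, such cycles progressively weaken and delay rhythms in darkness. That isn't established for duckweed, so treat the wait as something to control.

Score failed fits as a relative amplitude error of 1, since discarding them overstates reliability. Pretreat age-matched fronds in identical growth vessels with or without salt, move both groups into wells on Wednesday afternoon, and start recording at that dusk.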